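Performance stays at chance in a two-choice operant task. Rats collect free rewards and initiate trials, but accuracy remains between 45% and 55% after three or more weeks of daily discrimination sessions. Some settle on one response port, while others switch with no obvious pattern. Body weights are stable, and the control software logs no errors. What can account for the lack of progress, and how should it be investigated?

The likeliest explanation is that guessing pays well enough, or that the cues are too hard to distinguish. A setup fault is quickest to exclude, however, so investigate in this order.

1. Run 20 trials by hand, confirming that each cue physically appears and only the correct port pays. Software will not flag a dead speaker or a wrong mapping, and chance performance in every rat makes these more plausible.
2. Check the cost of errors. Guessing earns half the rewards, so add a 5 to 10 second timeout, stop free rewards and ensure that switching ports after an error earns nothing.
3. Test a much easier cue pair for five sessions. If accuracy rises, train to 80% and reduce the difference gradually.
4. Examine response times. Rats that leave at cue onset may not be sampling it, so build up a 300 to 500 ms hold and keep the cue on until the choice.
5. Analyze each rat's choices by side and previous outcome, since apparently random switching can conceal win-stay, lose-shift behavior. For side bias, repeat failed trials until correct, excluding repeats from accuracy.

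If a week of this brings no improvement, fall back on a light over the correct port. Success implicates the original cues or rule, while failure points back to the apparatus or reward contingency.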